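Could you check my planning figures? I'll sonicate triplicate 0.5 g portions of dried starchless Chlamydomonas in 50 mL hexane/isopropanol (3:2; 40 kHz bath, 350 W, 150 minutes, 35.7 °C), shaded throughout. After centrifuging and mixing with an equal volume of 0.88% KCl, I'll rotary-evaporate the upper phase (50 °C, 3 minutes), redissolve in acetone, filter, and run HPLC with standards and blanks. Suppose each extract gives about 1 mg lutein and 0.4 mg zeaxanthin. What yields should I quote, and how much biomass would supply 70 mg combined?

Hexane/isopropanol suits these pigments because the alcohol penetrates the dried material and frees xanthophylls from membranes and proteins, while the mixture keeps them dissolved. You're using 100 mL per gram with lengthy sonication, so solvent and contact time are both generous.

Could enough disappear along the way to upset your figures? After adding the KCl solution, the lower phase will be roughly 50 mL of water with up to 20 mL of isopropanol. That is a very poor solvent for C40 carotenoids, even with two hydroxyls, so both will strongly favour the hexane layer. As for degradation, 150 minutes at about 36 °C in the shade is fairly mild, and three minutes at 50 °C under vacuum adds little. Besides, your 1 mg and 0.4 mg are amounts in the finished extract, so anything left in the pellet or lost in handling is already accounted for. No further deduction is needed to plan with the same process.

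That leaves the arithmetic. Lutein is 1 mg divided by 0.5 g, or 2.0 mg/g, and zeaxanthin is 0.4 mg divided by 0.5 g, or 0.8 mg/g. Together they make 2.8 mg/g, which is 0.28% of dry weight and a believable level for a green alga. Then 70 mg divided by 2.8 mg/g gives 25 g, equivalent to fifty of your portions and 2.5 L of solvent at the same ratio.

So I'd quote extraction yields of about 2.0 mg/g lutein and 0.8 mg/g zeaxanthin on a dry-weight basis, each with the standard deviation from your triplicates. You'll need about 25 g of the same dried biomass, extracted the same way, to get 70 mg combined, made up of roughly 50 mg lutein and 20 mg zeaxanthin.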